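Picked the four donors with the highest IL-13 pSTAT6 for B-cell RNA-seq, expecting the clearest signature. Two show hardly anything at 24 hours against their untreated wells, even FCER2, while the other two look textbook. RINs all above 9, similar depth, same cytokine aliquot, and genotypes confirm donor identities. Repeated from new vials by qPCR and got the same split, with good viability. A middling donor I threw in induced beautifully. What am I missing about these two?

High early pSTAT6 doesn't guarantee a strong transcriptional response. Donors express varying amounts of IL-13Rα1-LOR1a, a truncated receptor isoform that still triggers pSTAT6 but induces many targets weakly and antagonizes the full-length receptor. Picking the top pSTAT6 donors may have selected two with a lot of it. That's my best bet, though it needs checking. Surface staining detects both forms, so run isoform-specific qPCR on your 24-hour cDNA, looking for a higher truncated to full-length ratio than in your responders.

Meanwhile, look at normalized counts rather than fold changes for FCER2, IL4R, SOCS1 and CCL17. High in both wells means a raised baseline, while low in both means a failed or short-lived response, which would fit the isoform.

- If the baseline is high, the cells may be primed in vivo or getting IL-4 or IL-13 from contaminating basophils or T cells. Check purity, raw unstimulated pSTAT6 and any allergy history. Cleaner sorting and a washed overnight rest should help.

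- If both wells are low, also check cell composition. Naive B cells respond better to IL-13 than memory cells, so a memory-rich sample can look flat in bulk, especially if you ranked pSTAT6 on a naive or responding gate. Compare IGHD and TCL1A with CD27, and sort naive cells if they differ.

- If composition is similar, the response may be over by 24 hours, as feedback through SOCS1 could shut it down. Earlier sampling would recover that signature.

Also, if the ranking came from one pSTAT6 run, these two may not really have high pSTAT6. Extremes tend to move toward the average on repeat, and a low background inflates fold change.

Next, I'd run purified naive cells from these two, one textbook donor and your middling donor. Give them medium, your usual IL-13 dose, IL-4 at 20 ng/mL, or an IL-4Rα blocker alone. Read pSTAT6 at 15 minutes, 4 hours and 24 hours, FCER2 and SOCS1 at 0, 4 and 24 hours, and surface CD23 at 24 hours.

A baseline that falls with blockade implicates cytokine in the culture, and early induction that fades indicates timing. Rescue by sorting suggests composition, while a response to IL-4 alone points toward IL-13Rα1. Keep both donors in the analysis, since a reproducible split may be your most interesting result. In future, pick donors on next-day CD23 induction over a time-matched untreated well.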